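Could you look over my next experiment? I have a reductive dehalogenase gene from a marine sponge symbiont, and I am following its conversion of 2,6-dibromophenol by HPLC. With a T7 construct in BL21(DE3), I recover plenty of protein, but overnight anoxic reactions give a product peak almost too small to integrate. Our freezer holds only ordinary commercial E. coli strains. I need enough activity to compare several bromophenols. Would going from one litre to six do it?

Your product peak comes only from molecules that have folded and acquired cobalamin and both iron-sulfur clusters. Six litres may just give you more empty protein, so I would change the expression system first.

1. Move the gene under trc and into DH5α. Although it is a cloning strain, it can beat BL21(DE3) even without extra B12 transport.
2. Cotransform pRSFDuet carrying btuCEDFB. Despite its T7 promoters, this high-copy helper can approximately double cobalt loading and activity in DH5α.
3. Shake in rich medium in air, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. Once the culture reaches 0.8–1.0, cool it, flush with nitrogen, and add iron, cysteine and 1 mM IPTG. Leave it overnight at 15 °C and handle it anoxically afterwards.
4. Alongside it, grow BL21(DE3) with both plasmids and DH5α with the dehalogenase plus empty pRSFDuet. Measure debromination per amount of cells using titanium(III) citrate and methyl viologen.

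Those controls matter because the host advantage may not extend to your enzyme, and the helper's mechanism is unconfirmed. Scale up the most active culture, even if its band is faintest.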